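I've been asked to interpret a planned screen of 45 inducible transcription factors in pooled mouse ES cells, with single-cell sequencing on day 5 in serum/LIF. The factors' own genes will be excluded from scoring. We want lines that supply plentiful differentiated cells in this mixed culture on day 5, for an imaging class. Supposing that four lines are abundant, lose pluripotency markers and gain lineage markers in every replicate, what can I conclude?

The scores can't merely reflect the overexpressed transcripts, because those are excluded.

I do pause at the lone late sample, since turnover can remove early responders unseen. Potent factors act within 12–24 hours here, then their cells divide less and die more, so a search for the strongest drivers should harvest at about 24 hours. Such losses may well occur in our dish.

They could only mislead me, though, if the lost lines belonged in my answer. We want cells that are plentiful on day 5 under exactly these conditions, and a line that has dwindled by then fails that requirement, however potent it was. I can conclude that the four lines meet our need. I'll keep the day 5 harvest and choose among them by abundance and marker expression.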